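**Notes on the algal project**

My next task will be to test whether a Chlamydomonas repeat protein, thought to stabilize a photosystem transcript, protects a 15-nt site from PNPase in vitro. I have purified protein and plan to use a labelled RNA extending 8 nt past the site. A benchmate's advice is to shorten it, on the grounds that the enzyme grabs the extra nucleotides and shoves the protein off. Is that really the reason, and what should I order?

That explanation is possible, but it isn't settled. What is known is that a short, flanked site can bind a protein and still be degraded, while the bare site gets at least some protection. PNPase might start on the tail and dislodge the protein. It might instead digest RNA that is only briefly bound, in which case site strength or gentler digestion could count for more.

I can design the experiment without choosing between them. Different labs get different results, so I'll order my planned RNA and a twin ending right after the site, then compare them with the algal protein.

I'll measure full-length survival relative to protein without PNPase. Equal-mass BSA and nonbinding RNA will be my controls, and survival in either will mean adjusting the assay.

If the longer RNA persists or gives a protein-dependent fragment, I'll keep it. If only its twin persists, I'll switch to that. If both disappear, I'll confirm binding by gel shift and then try a longer site, less enzyme or yeast Dis3.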